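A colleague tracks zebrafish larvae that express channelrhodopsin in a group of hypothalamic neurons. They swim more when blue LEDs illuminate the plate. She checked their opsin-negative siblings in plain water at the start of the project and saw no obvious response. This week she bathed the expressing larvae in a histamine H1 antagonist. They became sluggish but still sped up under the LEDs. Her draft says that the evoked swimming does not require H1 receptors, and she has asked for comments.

Put opsin-negative siblings in the same antagonist under the same LEDs before making that claim. Larvae can see blue light, and a sedating drug may change how they react to it. The plain-water check cannot show this, and neither can drugged periods with the LEDs off. Any such reaction would make a blocked response look as though it had survived.

Load each plate with both genotypes in both vehicle and antagonist, matching light power and previous exposure. Run an off, on, off sequence. For each larva, subtract baseline distance per minute from light-on distance per minute. Avoid percentages, which a sluggish baseline inflates.

Look first at whether the drug changes the siblings' response. Then, within each treatment, calculate S as the mean change in expressing larvae minus the mean change in siblings, with a confidence interval. Survival requires S(drug) to be reliably positive, while S(drug) − S(vehicle) tests attenuation.

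Evidence for this artefact is narrow, so the siblings must show whether it occurs here. For now, write that swimming rose but a nonspecific light response cannot be excluded.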